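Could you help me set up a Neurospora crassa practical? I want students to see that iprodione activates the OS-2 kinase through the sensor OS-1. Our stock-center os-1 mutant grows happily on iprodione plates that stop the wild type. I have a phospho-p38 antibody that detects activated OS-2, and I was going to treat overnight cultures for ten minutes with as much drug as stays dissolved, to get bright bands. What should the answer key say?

Hold off on the key until you have run a dose series. Your mutant's resistance does not promise an empty lane, because drug far in excess of what stops growth may reach the kinase by another route.

1. Find the iprodione concentration that reduces wild-type growth by 90%, the IC90. Divide your intended dose by it to see how large an excess you were planning.
2. Pilot both strains with solvent and roughly 1, 10 and 100 times the IC90, as solubility permits. Use exactly the classroom medium, culture age and timing, since plates are only a rough guide.
3. Measure OS-2 phosphorylation and a target transcript, comparing against each strain's solvent control and untreated wild type.
4. Give students the lowest dose that clearly activates wild type, and state in the key the range over which OS-1 is required.

For orientation, with fludioxonil in Aspergillus mycelium, expect sensor dependence at 1 and 10 times the IC90 and partial bypass at 100 times. Those multiples may not transfer to your drug and fungus, which is why the pilot matters.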